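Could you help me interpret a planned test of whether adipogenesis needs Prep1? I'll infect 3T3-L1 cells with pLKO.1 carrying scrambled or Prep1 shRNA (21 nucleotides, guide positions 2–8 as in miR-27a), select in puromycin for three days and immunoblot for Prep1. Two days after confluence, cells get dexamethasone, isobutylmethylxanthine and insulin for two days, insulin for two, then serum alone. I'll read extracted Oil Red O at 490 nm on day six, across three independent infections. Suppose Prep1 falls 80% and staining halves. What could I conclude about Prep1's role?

You could conclude that this hairpin reduces lipid accumulation, but not that adipogenesis needs Prep1.

The difficulty is the guide's seed. Positions 2–8 largely determine which transcripts a small RNA represses in microRNA fashion, so your hairpin is likely to act partly as a miR-27a mimic. miR-27a represses PPARγ, the central driver of adipogenesis, and inhibits 3T3-L1 differentiation. That could plausibly halve Oil Red O staining even if Prep1 were dispensable. The scrambled control lacks this seed, the immunoblot only confirms that Prep1 fell, and three infections would reproduce the same off-target effect three times.

I would switch to at least two Prep1 hairpins with different seeds, neither matching an adipogenic regulator such as miR-27, and test for rescue with shRNA-resistant Prep1. If you keep this hairpin, add a version with positions 9–11 altered, which preserves the seed but should spare Prep1. Reduced staining with that control would implicate the seed. Measuring PPARγ alone won't settle it, because either explanation could lower it.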